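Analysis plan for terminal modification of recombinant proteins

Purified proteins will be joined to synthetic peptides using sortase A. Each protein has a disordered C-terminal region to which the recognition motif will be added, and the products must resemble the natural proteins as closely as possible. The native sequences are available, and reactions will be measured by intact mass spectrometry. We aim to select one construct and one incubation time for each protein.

Construct selection will begin with the five or so residues preceding the motif. Disorder alone will not qualify a tail for direct fusion, because clustered aspartates and glutamates in that position can prevent ligation from finishing in a practical time.

Strongly acidic ends will receive one intervening glycine, with an expected reaction time of about four hours. Where such a protein is unstable, a ten-residue glycine-serine spacer will be substituted to bring this nearer half an hour. Other disordered ends may be fused directly. Every construct will carry the customary glycine after the motif.

These expectations are provisional. They assume a large peptide excess, derive from little evidence, and do not define how many acidic residues are too many. Each construct will therefore undergo a room-temperature pilot with its intended peptide and concentration, sampled at 30-minute intervals for four hours.

Conversion will be reported as P/(P + S + H), using the deconvoluted areas of product, substrate and hydrolyzed protein, each including its solvent adducts. The plateau will set the incubation time. Products will then be compared with native controls spectroscopically or functionally.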